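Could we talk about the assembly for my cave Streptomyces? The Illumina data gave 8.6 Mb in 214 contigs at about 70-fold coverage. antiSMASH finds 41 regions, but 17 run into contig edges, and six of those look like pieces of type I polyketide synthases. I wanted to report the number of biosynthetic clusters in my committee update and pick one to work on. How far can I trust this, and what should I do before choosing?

Treat 41 as a provisional count of regions. Modular polyketide synthases are repetitive and break short-read assemblies, so your six pieces could represent just a few clusters. Conversely, antiSMASH can merge neighbouring clusters into one region. For the committee, I'd write: "antiSMASH identified 41 candidate biosynthetic regions in a 214-contig draft, including 17 at contig edges that may be incomplete." Give the version and detection strictness too.

Before choosing, get Nanopore or PacBio HiFi reads at 50-fold coverage or more, using gently extracted DNA from young mycelium. Assemble with Flye, polish with your Illumina reads, and rerun antiSMASH. More Illumina coverage won't resolve those repeats. Expect a linear chromosome, and check any apparent polyketide synthase frameshifts against the reads.

Meanwhile, check completeness and contamination with CheckM and shortlist from the 24 internal regions. Compare them gene by gene with their MIBiG matches, setting aside familiar ones such as geosmin, ectoine and desferrioxamine. Low similarity alone doesn't establish novelty. Favour a cluster with intact core genes, plausible boundaries, and evidence of expression or a product in your cultures.

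If long reads are out of reach, pick one of those 24. If a fragmented polyketide cluster really appeals, use the assembly graph in Bandage and a close relative's complete genome to propose joins, then confirm them by PCR and sequencing.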